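It is easy to conclude that a protein has no lipid anchor when it stays in the watery layer of a detergent separation. Aggregated proteins can do this with their anchors attached, probably because packing encloses the lipid. Unfolding with guanidine moves them into the detergent. More generally, a test that requires contact with one part of a molecule overlooks copies in which that part is covered.

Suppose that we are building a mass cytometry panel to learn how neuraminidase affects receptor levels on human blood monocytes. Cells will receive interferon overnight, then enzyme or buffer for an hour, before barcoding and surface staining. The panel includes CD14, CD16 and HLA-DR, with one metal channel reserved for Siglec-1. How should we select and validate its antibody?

Only one arm of this comparison has its surface trimmed, and trimming can reveal sites that were present all along. Siglec-1 engages sialic acids on its own cell, so its epitope corresponds to the enclosed lipid, and digestion to unfolding. Control monocytes may read low, creating apparent induction. Unlike the biochemist, we cannot uncover everything first, because the undigested state is half of our question.

On an overexpressing mouse line, those sugars mask human Siglec-1 even from nanomolar clone 7-239, so its signal rises after neuraminidase without implying more receptor. Clone 7D2, though also ligand-blocking, changes little and is the better candidate for abundance. Monocytes and metal conjugates need their own check. Titrate both clones in separate tubes on treated and control cells, and calculate treated-to-control ratios from background-subtracted medians. Give 7D2 the channel if its ratio stays near one. If both clones rise substantially, measure abundance by surface biotinylation and immunoblotting before trusting either.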